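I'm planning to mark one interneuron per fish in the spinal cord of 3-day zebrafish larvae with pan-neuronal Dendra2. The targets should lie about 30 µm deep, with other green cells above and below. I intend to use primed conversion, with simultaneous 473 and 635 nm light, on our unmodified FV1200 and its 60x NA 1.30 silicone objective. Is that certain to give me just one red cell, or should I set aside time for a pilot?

Your plan is sound, but keep the pilot. This setup can mark a single larval spinal neuron with negligible signal next door, whereas 405 nm light can also mark cells at other depths. Confinement weakens as you go deeper, though. In gel, the converted zone is about 4 µm thick at half maximum 20 µm down and about 8 µm thick at 50 µm, with some conversion beyond that. Your tissue may give different widths.

1. Mount a spare larva with the target side close to the coverslip.
2. Measure power at the sample, setting 473 nm to 2–4 µW and 635 nm to 1–2 mW.
3. Scan a 4–5 µm circle on the soma with both beams, at 2 µs per pixel, for several seconds to a minute.
4. Convert several cells this way and several with 405 nm, all at your working depth and to equal, unsaturated red brightness.
5. Inspect side views for red neighbors.

If both methods are clean, use 405 nm. If both spread, choose shallower cells. If only blue plus red is clean, proceed with your plan.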